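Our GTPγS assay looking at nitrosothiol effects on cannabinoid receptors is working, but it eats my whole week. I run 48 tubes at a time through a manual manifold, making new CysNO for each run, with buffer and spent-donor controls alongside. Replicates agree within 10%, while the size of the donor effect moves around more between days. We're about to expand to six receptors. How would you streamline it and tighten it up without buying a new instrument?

I'd standardize the CysNO first. With replicates within 10%, your filtration is fine, and variable donor concentration is the likeliest source of the drift. Keep making it fresh, but from single-use aliquots of nitrite and preweighed cysteine. Hold the acidic stock on ice in the dark, measure it near 336 nm (extinction coefficient about 900 M⁻¹ cm⁻¹), and dose by that reading. Neutralize and dilute at a fixed time before addition. Include about 0.1 mM DTPA in all conditions to suppress copper-driven decay, and omit DTT.

For speed, prepare one large batch of membranes and freeze single-use aliquots. Set up in strip tubes or deep-well plates with a multichannel or repeating pipette, staggering starts to match your filtering pace.

Make spent donor in bulk and freeze it, but test a thawed aliquot against buffer and pH-matched vehicle at all six receptors. Losing the absorbance peak doesn't make it inert: CysNO aged in light and air can suppress receptor-stimulated binding in brain sections, though membranes may differ. If yours inhibits, drop it and check specificity by reversal with 1 mM DTT and with fresh GSNO.

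If the receptors share a membrane preparation, they can share basal and nonspecific tubes. Six agonists plus basal, under three treatments in duplicate, take 42 tubes, leaving six for nonspecific binding. Screen at one donor concentration and near-maximal agonist, saving full curves for hits. Use roughly EC50 agonist instead if you expect potency shifts.

Keep your cannabinoid condition in every run as a reference, and express effects against that day's buffer controls across three or four independent days. If variation persists, check that membrane protein per tube is constant, since its thiols consume donor.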